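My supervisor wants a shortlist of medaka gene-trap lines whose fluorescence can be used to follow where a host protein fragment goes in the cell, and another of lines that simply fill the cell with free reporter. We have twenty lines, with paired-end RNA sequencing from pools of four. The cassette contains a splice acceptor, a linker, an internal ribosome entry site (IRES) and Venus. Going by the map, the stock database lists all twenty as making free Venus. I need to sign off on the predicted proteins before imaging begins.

Those predictions depend on the IRES being in the mature RNA. A cryptic acceptor just ahead of Venus could remove it and still leave bright fish. Acceptor scores would not settle this, and searching for the designed junction could return only a minority isoform. I need the real junctions first.

1. I will search the reads, in both orientations, for the opening bases of the Venus coding sequence, which every Venus-producing message must keep. I will start with about 14 and lengthen the query until it has no medaka genomic match.

2. I will keep pairs whose mate also matches Venus, avoiding stretches shared with any other fluorescent marker in these fish.

3. From Venus, I will walk upstream until each read stops matching the cassette. I will note that position, trim the retained cassette bases and map the rest. If reads end too soon, I will need longer reads or single-line 5' RACE primed within Venus.

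4. Each junction should follow an AG in the cassette and coincide with a host splice donor. I will allow for unannotated untranslated exons, possibly tens of kilobases before the coding region.

5. Flanking genomic PCR will tie each junction to a line and confirm that the insertion lies downstream in the correct orientation.

6. I will see whether independent lines share an acceptor, and compare coverage along the cassette. Sparse IRES coverage is only supporting evidence, since length and structure also affect counts.

7. Only then will I predict proteins. Where the IRES is gone, the host frame matters. An in-frame coding exon with no intervening stop predicts a fusion, whereas an untranslated exon may let Venus start on its own. Retained cassette bases count toward the frame.

Evidence for this bypass is limited and may not extend to medaka, and some transcripts might keep a working IRES. I will check protein sizes by immunoblot before finalizing either list.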